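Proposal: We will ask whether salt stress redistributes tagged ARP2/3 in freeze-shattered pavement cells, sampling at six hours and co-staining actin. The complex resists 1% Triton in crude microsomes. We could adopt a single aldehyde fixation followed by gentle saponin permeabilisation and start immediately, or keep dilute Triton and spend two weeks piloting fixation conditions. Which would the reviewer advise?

Review: Either way, the cells are opened and washed before anyone sees where the protein is. Whatever is insecurely held can disappear at that stage while tougher structures look fine. Yeast researchers meet this when RNA–DNA hybrids at newly induced genes go undetected, probably lost during extraction, although a control gene still scores well.

Here actin could look excellent while ARP2/3 drains away. You would underestimate it, and could miss the very pool that responds to salt. The complex can leave aldehyde-fixed leaf cells despite its Triton resistance in microsomes, presumably because it is inadequately anchored. Saponin has not been shown to prevent this.

Take the second route, and build it around MBS crosslinking, the one demonstrated remedy, albeit from a single laboratory. Treat for 20 minutes with 400 µM MBS before adding any aldehyde, then for an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Include 0.05% Triton in both, and permeabilise with 0.1% after shattering. Use the pilot to image tissue with and without MBS, plus untagged plants, at identical settings.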